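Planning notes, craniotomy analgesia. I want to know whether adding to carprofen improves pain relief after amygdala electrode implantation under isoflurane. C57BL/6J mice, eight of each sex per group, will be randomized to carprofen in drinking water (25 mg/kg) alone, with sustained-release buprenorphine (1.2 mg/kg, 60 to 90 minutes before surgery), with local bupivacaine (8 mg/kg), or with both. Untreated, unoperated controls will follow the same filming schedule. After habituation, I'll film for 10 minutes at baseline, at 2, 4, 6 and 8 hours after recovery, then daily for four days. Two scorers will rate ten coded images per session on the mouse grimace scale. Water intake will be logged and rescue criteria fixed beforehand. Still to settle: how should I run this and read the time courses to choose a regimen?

Suppose we pick the wrong regimen even though baselines match, scorers agree and untreated controls stay flat. Working backwards, we reach the assumption that every change in the face reflects pain. Isoflurane can raise grimace scores during early recovery, and buprenorphine can change eye opening, posture and activity without any surgery. Our controls receive neither, so they cannot reveal this.

Anaesthesia is shared by the operated groups and should largely cancel between them, but buprenorphine is present in only two and lasts through the most painful period. The benefit over carprofen may be only a few tenths on the 0 to 2 scale, as a rough estimate. A direct drug effect could plausibly be that large, either hiding relief or making an opioid-stimulated mouse look comfortable.

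We could also be misled by carprofen delivery. Mice drink little in daylight and less after surgery, and buprenorphine may change intake further. Our water log should reveal large differences, provided it resolves the first postoperative hours. Starting carprofen at least a day beforehand reduces the early shortfall.

So we should add unoperated groups receiving each regimen with matched isoflurane exposure, handling and filming times, or at minimum carprofen with and without buprenorphine. At each time, we subtract the matching drug control's change from baseline from that of the operated group. We then compare this excess over 2 to 8 hours and days 1 to 4 separately, expecting any bupivacaine benefit early and any buprenorphine benefit over roughly two days. Where drug controls themselves score high, subtraction is unreliable and we lean on rescue counts, weight and nesting. We choose the simplest regimen that lowers the surgical excess without worsening recovery. Without those controls, the lowest curve cannot be read as the best analgesia.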